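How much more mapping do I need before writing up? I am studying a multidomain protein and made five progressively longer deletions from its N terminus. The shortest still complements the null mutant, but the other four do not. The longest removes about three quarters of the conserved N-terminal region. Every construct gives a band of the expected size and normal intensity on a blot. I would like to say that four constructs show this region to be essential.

You first need to test the rest of the protein with the entire region gone. All four inactive constructs keep a piece of it, and a piece of a folded region can misfold, send the protein to the wrong place or inhibit what remains. They could all be failing for that one reason, and a blot would not reveal it. A longer deletion can therefore work where shorter ones did not.

1. Estimate the end of the region from a structure, a prediction or an alignment, and mark what each construct leaves behind.
2. Delete through to that boundary. This is the step that matters most. Use several nearby endpoints, since your estimate may be off.
3. Truncate from the C terminus as well, so that each half is tested alone.
4. Use an assay that distinguishes weak activity from the null. Calculate percent activity as 100 × (construct − null) / (wild type − null), plot it against endpoint, and look for a rise after the inactive stretch. Include mislocalized constructs, which may still function.
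5. Confirm any recovery in independent isolates.
6. Coexpress the inactive constructs with wild type. Inhibition suggests a dominant-negative product, although a remnant could disable its own molecule without affecting others.

If a complete deletion works, call the region dispensable under your conditions and state how much activity was lost. If complete deletions fail at several endpoints despite normal abundance, a requirement is better supported, particularly if the remainder still binds a known partner. Follow that up with short alanine substitutions at conserved positions in the full-length protein.

How often activity returns is not well established, so only the new constructs can settle your case. For now, you can write that these truncations abolish function and that the requirement for the region is unresolved.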